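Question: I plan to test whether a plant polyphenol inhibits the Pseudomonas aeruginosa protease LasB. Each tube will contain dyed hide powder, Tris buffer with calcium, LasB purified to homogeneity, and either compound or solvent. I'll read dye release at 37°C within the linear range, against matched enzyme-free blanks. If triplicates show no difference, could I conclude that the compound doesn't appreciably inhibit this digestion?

Best answer: You are targeting one component and watching only an end result, which misleads whenever something else can keep that result going. A plant immune receptor, for example, can still pull down a pathogen protein after its recognition domain is deleted, because the rest of the receptor supports the association.

Hide powder has a similar reputation. Culture filtrates of lasR mutants can digest it normally despite losing most of their activity on casein and elastin, possibly because other proteases sustain the signal.

That would require a second protease, however, and your tubes hold just one. All digestion above the blank belongs to LasB, so inhibiting it must lower the reading. Run the hide assay as planned, and report an unchanged signal as no detectable inhibition at that concentration on that substrate.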